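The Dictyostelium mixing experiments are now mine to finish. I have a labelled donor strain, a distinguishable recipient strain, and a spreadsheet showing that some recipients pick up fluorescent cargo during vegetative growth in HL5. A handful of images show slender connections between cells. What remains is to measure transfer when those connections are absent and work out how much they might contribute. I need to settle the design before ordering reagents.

Everything rests on the inhibitor actually removing nanotubes. Borrowing latrunculin from mammalian protocols would do the opposite here, since 10 µM latrunculin B makes them roughly 25 times more common, and they form in 5 µM latrunculin A too. Microtubules may hold them up once F-actin is lost. They can contain mitochondria, so that supposed background might exceed my signal. I am ordering cytochalasin D for the control.

1. I will run four arms: vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and both. Because natural tubes are rare, I need latrunculin to demonstrate detection and the combination to demonstrate suppression.
2. With stocks of 20 mM cytochalasin D and 10 mM latrunculin B, I will bring every arm to 0.35% DMSO.
3. Treatment will last 20–60 minutes at 22 °C. The drugs stay in, as the latrunculin effect mostly fades within half an hour of washing.
4. To avoid fixation damage, I will image living cells, using 0.2–0.5 µm z-steps and at least ten fields per arm in three independent experiments.
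5. I will count thin cell-to-cell links lying at least partly above the substrate. Latrunculin makes actin labels patchy, so I will also check brightfield or a freshly added membrane stain.
6. I will calculate 100 × tubes / total cells and 100 × connected cells / total cells.
7. I will proceed only if latrunculin alone gives many tubes and both cytochalasin arms give essentially none. Zero among N cells means a 95% upper bound near 300/N per 100 cells, assuming independence, so I want about 1,000 cells per arm.
8. Finally, I will subtract transfer in cytochalasin D from transfer in vehicle.

The evidence is narrow, so if tubes remain I will adjust dose or timing. It is also not established that cytochalasin lowers transfer, and it can impair engulfment and movement. I will label any difference cytochalasin-sensitive and confirm the route by watching cargo pass through tubes.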